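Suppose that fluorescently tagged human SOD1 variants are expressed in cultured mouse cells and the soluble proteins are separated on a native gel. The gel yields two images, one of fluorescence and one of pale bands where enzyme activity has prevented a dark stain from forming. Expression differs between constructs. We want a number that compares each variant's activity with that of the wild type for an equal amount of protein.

Within the linear range, a region's fluorescence F is proportional to the fusion it contains. Its clearing reflects fusion activity A plus any activity H from mouse SOD1 in that region. We want A/F, but obtain

R = (A + H)/F = (A/F)(1 + H/A).

The relative error is H/A, which grows as expression or activity falls. If H equals A, the estimate doubles. Normalizing to wild type cannot cancel an error that differs between lanes, and fluorescence cannot expose it because the host enzyme is untagged.

We must therefore make H negligible by separation. On 7.5% Tris-glycine gels, SOD1-EGFP stays too close to mouse SOD1 despite its extra mass, since charge and shape also govern mobility. SOD1-tdTomato separates sufficiently. Use it here, reserving EGFP for imaging and denaturing immunoblots.

1. Express wild-type and variant tdTomato fusions. Include untransfected cells and inactive G85R, for which A is effectively zero. When testing treatments, pool and replate each transfection at six hours. Wild type with 0.5 µM CuATSM serves as a positive control.
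2. Preserve activity by extracting at about 48 hours in cold 100 mM Tris, pH 7.5, 0.1% Triton X-100 and protease inhibitors, then centrifuging.
3. Separate natively at 4°C through 4.5% stacking and 7.5% resolving layers, both pH 8.8, using 60 V for 30 minutes and then 125 V for 2.5 hours.
4. Record F, stain with NBT/riboflavin and register the images.
5. Verify that the negative controls give H ≈ 0 at the fusion positions, or else change gel percentage or run length. Establish linearity of both signals by dilution.
6. Assign monomers, dimers and oligomers, and measure the same species in all lanes.
7. Subtract background, exclude the host band and compute R(variant)/R(wild type) within each gel. State the dimer fraction separately.

This yields activity per soluble fusion, which varies with copper loading. The actual bias is unmeasured and the tag evidence is qualitative, from one cell line and gel system, so step 5 is essential.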